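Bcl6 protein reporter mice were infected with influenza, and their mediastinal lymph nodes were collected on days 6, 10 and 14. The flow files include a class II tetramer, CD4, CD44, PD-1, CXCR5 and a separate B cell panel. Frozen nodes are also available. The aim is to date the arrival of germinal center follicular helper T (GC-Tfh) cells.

Start from how Bcl6 is induced. Dendritic cell priming gives an intermediate level, and the highest level takes further differentiation that requires B cells. PD-1^hi CXCR5^hi cells appear by days 6–7, but GCs start after day 7 and peak near day 14. The same gate therefore holds Bcl6-intermediate cells early and far brighter cells later. Both score positive, so counting positives dates GC-Tfh cells too early.

Separating them takes mean fluorescence intensity (MFI). Fix CXCR5-negative, intermediate (PD-1+ CXCR5+) and high gates on tetramer-binding CD44^hi CD4+ cells. Each Bcl6 reading includes a baseline, so subtract the naive value, then scale to the intermediate population:

Index = (high MFI − naive MFI) / (intermediate MFI − naive MFI).

Similar expression gives about 1 before GCs form, and maturation pushes it well above 1. Report raw MFIs too, since the denominator can move.

Date arrival to the first harvest with both clearly higher-than-intermediate Bcl6 and GCs, shown by GC B cell counts and GL7+ IgD-negative areas. Results differ among labs, so confirm the rise in your own mice.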